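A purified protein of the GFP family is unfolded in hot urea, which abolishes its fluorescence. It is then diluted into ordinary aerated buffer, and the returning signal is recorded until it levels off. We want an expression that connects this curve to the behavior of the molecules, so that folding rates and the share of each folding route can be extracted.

A molecule fluoresces only when it is both folded and chemically mature. Mature chromophores survive denaturation, so their carriers need only fold. Two parallel populations, conventionally those with correct and incorrect proline isomers, give

Ffold = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)].

Now suppose the stock also holds immature molecules, which fold at rate kf and then oxidize at rate kmat. These consecutive steps give

Fmat = A3[1 − (kf·exp(−kmat·t) − kmat·exp(−kf·t))/(kf − kmat)].

When folding is much faster, this becomes A3[1 − exp(−kmat·t)], which looks exactly like another folding route. For GFP, it typically contributes 10–20% at about 0.02 min⁻¹, without deliberate reduction.

Shape therefore cannot identify it. Fit three exponentials with k3 free, dropping the third if unsupported. Measure each variant's kmat by denaturing with 5 mM dithionite, diluting into aerated buffer and fitting one exponential. If k3 matches, the folding fractions are A1/(A1 + A2) and A2/(A1 + A2). Including A3 would shrink both by 10–20%.

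The immature population is inferred, but the model predicts that removing oxygen will suppress A3, which you can test.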